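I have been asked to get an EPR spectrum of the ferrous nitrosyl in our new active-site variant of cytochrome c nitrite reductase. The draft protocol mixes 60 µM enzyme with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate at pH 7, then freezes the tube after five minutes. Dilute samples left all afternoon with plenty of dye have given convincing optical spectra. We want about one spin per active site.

Those optical spectra arise because spare reductant rebuilds the nitrosyl whenever NO escapes. My two equivalents will run out, probably leaving half the signal or less. Free NO pushes that dissociation backward, so I'll reduce anaerobically for 30 minutes, add the NO donor DEANO to 1.8 mM, and wait another hour, capped, before freezing. Five minutes is risky because variants can need over an hour, apparently while slow proximal ligand loss pulls an unfavorable reduction forward. These are only working values, so I'll count spins before and after adding donor.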